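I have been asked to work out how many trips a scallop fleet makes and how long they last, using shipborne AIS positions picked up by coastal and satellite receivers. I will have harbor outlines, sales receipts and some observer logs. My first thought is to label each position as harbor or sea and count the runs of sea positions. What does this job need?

One unrecorded call would fuse two runs. With half-hourly monitoring of North Pacific pollock boats, roughly one trip in eight can lack a harbor record at one end, but I cannot assume that rate for AIS. I need to infer calls from distance, speed and gap length, tuned by harbor, fill missing end ports from receipts, and add travel time to the dock. That generally matches observer durations for pollock and is unproven here. I will test both it and the plain outlines against observer-timed calls before counting trips.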